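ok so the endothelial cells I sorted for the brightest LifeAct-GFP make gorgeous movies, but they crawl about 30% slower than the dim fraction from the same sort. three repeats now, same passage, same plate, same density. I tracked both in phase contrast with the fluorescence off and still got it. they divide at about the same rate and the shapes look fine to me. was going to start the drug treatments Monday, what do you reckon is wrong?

Most likely it's the LifeAct itself. At high levels it competes with cofilin and other actin-binding proteins and alters filament turnover, which can slow cells that look and divide normally. Your phase-contrast test rules out imaging damage, and three matched repeats make chance unlikely. The other possibility is that sorting for brightness picked out larger or inherently slower cells.

I wouldn't start the drugs on the bright fraction, since altered actin could change their response. Here's what I'd do:

1. Before Monday, track parental, dim and bright cells side by side in phase. If dim matches parental, use dim. If it's also slower, sort lower or use parental cells.
2. Try the dim cells for movies with 2x2 binning, a high-NA objective and slightly longer exposures. They're often good enough.
3. If you need to prove the cause, sort GFP-only cells with the same gates. Normal speed in bright GFP-only cells points to LifeAct, while slowing points to selection or expression burden. This needn't delay you.

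If there's no time for the comparison, go ahead on Monday with parental cells in phase for the speed measurements, and use dim cells for actin movies, each with vehicle controls. Freeze some dim cells now and recheck their brightness every few passages, because sorted populations drift.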